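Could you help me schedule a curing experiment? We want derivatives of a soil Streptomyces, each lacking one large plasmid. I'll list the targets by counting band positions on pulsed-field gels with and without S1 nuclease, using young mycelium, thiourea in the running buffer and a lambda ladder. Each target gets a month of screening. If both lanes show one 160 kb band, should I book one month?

Streptomyces DNA often degrades during electrophoresis, but your thiourea addresses that. Your calendar, though, assumes one kind of molecule per position, and any separation by size merges species that happen to be equally large. Neuroscientists encounter this when secreted and full-length amyloid precursor protein run together on a blot and the whole band is credited to secretion.

Your band could likewise hold a linear plasmid plus a circle that leaves the well only after S1. That is just a possibility for this isolate, but it would leave a target off your list.

Matching lanes mean one plasmid or more, so settle the number before booking. Sequence the parent and hybridize a unique probe for each replicon to both lanes, keeping the wells on the blot. A trapped circle should appear in the well before S1 and in the band afterwards. Some circles migrate even untreated, so check topology with one cut far from the presumed ends: circles stay full length, while linear molecules split in two. Then allow a month per confirmed plasmid.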